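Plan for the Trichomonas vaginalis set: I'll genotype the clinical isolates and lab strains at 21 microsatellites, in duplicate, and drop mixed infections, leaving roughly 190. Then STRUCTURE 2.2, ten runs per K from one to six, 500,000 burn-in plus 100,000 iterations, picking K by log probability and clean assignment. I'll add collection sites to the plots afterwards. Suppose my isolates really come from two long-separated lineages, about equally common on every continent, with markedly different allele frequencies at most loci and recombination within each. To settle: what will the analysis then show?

Let's sketch what the model looks for. It sorts isolates into groups with their own allele frequencies, within which loci are roughly independent. Pooling two long-separated lineages creates associations among loci, and separating them removes most of those associations because each recombines internally. Our supposed population therefore fits the model well, with one allele per locus entered for this haploid organism.

Could the model itself manufacture the groups? It will attempt a partition at any K we request, and clonal expansions or a geographic gradient can produce misleading clusters. But for that to drive our result, those patterns would have to rival marked frequency differences at most of 21 loci, measured in roughly 95 isolates per lineage. Recombination works against large clonal blocks, and a few related lab strains would at most make a small subgroup. Collection sites are added afterwards, so they cannot steer the assignments either. Here the division is already in the genotypes.

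We should also ask whether log probability might favour too many groups. It often creeps upward beyond the true K as extra clusters absorb minor structure. Those gains should be small beside the jump from one to two, and our clean-assignment criterion helps us recognise them. With this much signal, the burn-in should be ample.

So we expect the analysis to support K = 2. Log probability will rise steeply from one to two, then level off or become more variable, and the ten runs at two should agree apart from swapped labels. Most isolates will be assigned strongly to one of two similarly sized clusters, probably with membership above 0.9. Higher K will mostly subdivide these or add fractional memberships. When we add collection sites, both clusters will appear on every continent in roughly equal proportions, showing two lineages with worldwide distributions.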